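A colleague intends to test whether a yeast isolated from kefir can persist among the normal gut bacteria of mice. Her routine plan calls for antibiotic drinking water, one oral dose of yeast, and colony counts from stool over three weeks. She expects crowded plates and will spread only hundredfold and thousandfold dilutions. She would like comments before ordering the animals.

Start with a few cages on unmedicated water, and add undiluted samples to the plating. Antibiotics would alter the very bacteria among which this yeast is supposed to persist, and the planned dilutions could make sparse carriage look like none.

The reason to try comes from *Candida glabrata*, which can remain in untreated, chow-fed mice for three weeks after one gavage, at around 10³ CFU/g of cecum. Even for that species, laboratories disagree, with some seeing clearance inside two weeks. A kefir isolate therefore needs its own check.

Confirm that the dose is viable, and keep saline-dosed controls in separate cages. Plate weighed stool from each mouse twice a week on a medium that supports the isolate, and finish with the cecum on day 21. Spreading 0.1 mL from 50 mg homogenized in 1 mL detects 200 CFU/g at one colony. Report the proportion of positive animals beside their log counts, and accept sustained loss on sensitive plates as a finding.

Hold the full animal order until this small run shows steady carriage in most mice and none in controls.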